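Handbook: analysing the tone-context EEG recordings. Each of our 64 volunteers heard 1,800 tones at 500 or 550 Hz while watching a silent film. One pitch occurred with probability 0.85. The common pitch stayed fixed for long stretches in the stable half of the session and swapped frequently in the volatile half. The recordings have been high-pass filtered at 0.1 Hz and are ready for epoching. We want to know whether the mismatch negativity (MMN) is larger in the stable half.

Most people would start by accepting only tones that follow five identical ones. That leaves about 60 trials per tone type and phase before rejection. The MMN will look convincing, but its phase difference is smaller, has about twice the measurement error, and can easily be missed.

1. Label a pitch change as deviant after at least two identical tones, in both phases. This nearly doubles our deviants and cuts measurement error by almost 30%, which matters because our gentle filter leaves drift.
2. Take each run's third tone as the standard, so that minimum histories match and counts stay comparable.
3. Count the trials in all four cells, because the smallest contributes most error.
4. Prespecify this as the primary analysis, covering central electrodes around and just before 200 ms, so that results cannot steer the choice.
5. Repeat with five predecessors and compare confidence intervals, since evidence for two comes from one paradigm. A similar but less precise estimate suggests low power.
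6. Match preceding run lengths across phases to check whether local repetition explains the difference.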